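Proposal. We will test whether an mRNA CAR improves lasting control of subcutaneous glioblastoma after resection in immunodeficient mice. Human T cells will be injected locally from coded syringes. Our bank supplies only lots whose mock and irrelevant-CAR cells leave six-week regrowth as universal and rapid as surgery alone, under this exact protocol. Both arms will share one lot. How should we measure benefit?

Review. Biased scoring is a natural concern, but the coded syringes keep the assessors blind.

More relevant is that the comparator is itself a major intervention. Such a comparator can swallow a real benefit, provided that it improves the outcome unaided. Unexpanded mock T cells can do just that after near-total resection, clearing roughly 80–100% of subcutaneous tumours and forcing the comparison onto days 2–8.

Your bank's release criterion removes that necessary condition. These control cells do no better than no injection, throughout the period of interest, so the full range of remission remains open to the CAR. Use the conventional endpoint: compare complete remission at one month between CAR and mock arms, sized for the smallest improvement worth pursuing.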